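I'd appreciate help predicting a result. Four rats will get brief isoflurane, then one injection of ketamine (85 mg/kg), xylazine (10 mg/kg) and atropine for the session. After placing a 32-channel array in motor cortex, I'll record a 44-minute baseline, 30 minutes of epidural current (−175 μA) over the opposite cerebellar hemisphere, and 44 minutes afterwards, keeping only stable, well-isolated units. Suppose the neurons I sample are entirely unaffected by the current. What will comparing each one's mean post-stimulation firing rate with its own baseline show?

Comparing a neuron with its own baseline should give no systematic difference only if the animal stays in the same state. Here the recording lasts 118 minutes, and the midpoints of the two periods are 74 minutes apart. Surgery, array placement and settling add further time after the only injection.

That dose of ketamine and xylazine typically gives roughly 45 to 90 minutes of surgical anaesthesia, followed by waning sedation. Baseline will therefore sample a more deeply anaesthetised cortex than the final period. Under deep anaesthesia, cortical neurons alternate between active and silent states. As the drugs clear, the silences shorten, activity desynchronises, and arousal or movement may return. This is a large change, plausibly shifting rates by tens of percent or more. Selecting stable, well-isolated units limits electrode drift, but cannot remove a real change in brain state.

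The comparison will most likely show altered firing despite the current having no effect, probably a net increase, with some neurons decreasing. The direction is less certain than the drift itself, and because all four rats follow the same schedule, the shift could look convincingly reproducible. Anaesthesia should be maintained by infusion, with temperature, reflexes and cortical slow waves monitored, which is also necessary to stop the rats waking in the frame. Any effect of current should then be judged against sham sessions at the same time after induction.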